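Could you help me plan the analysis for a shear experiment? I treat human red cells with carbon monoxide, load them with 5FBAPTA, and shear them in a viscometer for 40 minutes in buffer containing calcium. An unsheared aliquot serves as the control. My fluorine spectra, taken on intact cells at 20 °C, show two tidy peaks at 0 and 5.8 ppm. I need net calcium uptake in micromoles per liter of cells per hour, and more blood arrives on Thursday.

Change how you record Thursday's samples, because those tidy spectra probably omit about a third of the chelated calcium. Some of the calcium complex appears to bind protein, probably hemoglobin. Its signal, near 7.3 ppm, broadens into the baseline at 20 °C, so integrating your two peaks would understate uptake. You need warm lysates to measure it well.

1. Keep the carbon monoxide treatment, which makes hemoglobin diamagnetic. Load about 4 mmol of ester per liter of cells for 100 minutes at 37 °C.
2. Reserve a starting aliquot, then run the sheared and resting samples at your usual temperature.
3. Wash every sample in calcium-free saline. Leaked chelator interferes near 5.5 ppm, and outside calcium would bind chelator once the membranes break.
4. Freeze and thaw to lyse the cells. This makes the broad peak clearer and can double the signal-to-noise ratio.
5. Record fully relaxed spectra at 37 °C. Fit the areas at 0 ppm (F), 5.8 ppm (B) and 7–7.5 ppm (P). Inspect the baseline correction, since an automatic routine can erase P.
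6. Spike each lysate with a known amount of the chelator's potassium salt to find C, the total chelator per liter of cells.
7. Count P as calcium-bound, so that f = (B + P)/(F + B + P). Chelated calcium is f × C. With C in micromoles per liter of cells, subtract the starting value, divide by two-thirds of an hour, and compare sheared with resting cells.

The protein assignment is indirect and the one-third share is rough, so measure P in each sample. Confirm that the three areas account for the loaded chelator and that P grows when an ionophore admits calcium.

Report the bound fractions from your existing spectra as probable lower bounds. Your new rates will be net values that exclude any calcium pumped back out.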